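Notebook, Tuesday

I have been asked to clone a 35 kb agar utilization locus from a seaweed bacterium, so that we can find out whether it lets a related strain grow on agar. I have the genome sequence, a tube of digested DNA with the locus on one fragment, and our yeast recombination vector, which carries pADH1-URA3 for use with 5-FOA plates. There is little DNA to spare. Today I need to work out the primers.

The usual first move would be to tuck 50 bp hooks between promoter and URA3. Those might capture nothing, though, and with only about 130 bp allowed there, I can hardly extend them. That constraint disappears outside the cassette. I'll therefore put a 1 kb left flank before pADH1 and a 1 kb right flank after URA3, matching genomic orientation, then cut between promoter and gene. Self-closure still means death on 5-FOA, and capture removes URA3. There is little precedent, so I'll check both junctions and an internal gene by PCR.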